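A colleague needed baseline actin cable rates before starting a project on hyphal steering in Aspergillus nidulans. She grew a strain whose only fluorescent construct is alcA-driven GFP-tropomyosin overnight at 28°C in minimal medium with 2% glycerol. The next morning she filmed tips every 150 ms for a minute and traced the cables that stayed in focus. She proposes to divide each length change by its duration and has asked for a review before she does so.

Her plan is sound. Glycerol causes trouble when alcA drives Lifeact, because even derepressed expression makes enough of that peptide to stabilize cables and slow them roughly sixfold. Such strains need the lower expression given by 2% threonine with 0.01% glucose.

Her only marker, however, is tropomyosin, which reaches about its native level on glycerol. Moving it to the threonine mixture would merely leave her without clear cables. She should keep the medium and the movies, calculate the rates as proposed, and report elongation and shrinkage separately.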